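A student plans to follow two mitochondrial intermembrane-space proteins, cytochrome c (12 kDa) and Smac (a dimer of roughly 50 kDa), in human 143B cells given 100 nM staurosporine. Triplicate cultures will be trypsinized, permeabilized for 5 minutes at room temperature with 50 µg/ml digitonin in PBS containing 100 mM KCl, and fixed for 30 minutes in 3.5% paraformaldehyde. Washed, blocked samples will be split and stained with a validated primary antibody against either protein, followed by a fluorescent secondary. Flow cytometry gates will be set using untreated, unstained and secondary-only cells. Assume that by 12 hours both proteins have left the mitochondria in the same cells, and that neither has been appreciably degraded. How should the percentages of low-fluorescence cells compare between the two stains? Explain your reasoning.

Follow the two proteins through a cell that has committed to apoptosis. By 12 hours both have crossed the outer mitochondrial membrane and are in the cytosol, where they stay during trypsinization as long as the plasma membrane holds. If you fixed the cell now, both would still be there to stain. The cell becomes dim only because digitonin opens its cholesterol-rich plasma membrane and the released proteins diffuse into a much larger volume of buffer before fixation.

The main question is whether Smac gets out in those five minutes. It is larger than cytochrome c and can bind IAP proteins, so some might linger and be fixed in place. However, four times the mass slows diffusion only about 1.6-fold for a globular protein, and perhaps twofold for elongated Smac. Either protein crosses a cell in seconds, and digitonin at this dose ordinarily releases proteins as large as lactate dehydrogenase, about 140 kDa, within minutes. Smac bound to XIAP is also largely soluble. A substantial share would have to be anchored to keep the cell in the bright gate, and nothing here suggests that. Meanwhile, the salt discourages positively charged cytochrome c from clinging to membranes.

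In a cell that has not committed, both proteins sit behind a cholesterol-poor outer mitochondrial membrane. Excess digitonin could breach it, but this brief, moderate exposure should largely spare it, and your untreated cells would reveal any damage as a dim population. Both proteins are then fixed in place, and the cell stains brightly.

You should therefore expect about the same percentage of low-fluorescence cells with both stains, above the untreated level and approximating the fraction of recovered cells whose mitochondria have released the proteins. The antibodies may give different brightness and peak separation, so gate each against its own controls, but they are counting the same population.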